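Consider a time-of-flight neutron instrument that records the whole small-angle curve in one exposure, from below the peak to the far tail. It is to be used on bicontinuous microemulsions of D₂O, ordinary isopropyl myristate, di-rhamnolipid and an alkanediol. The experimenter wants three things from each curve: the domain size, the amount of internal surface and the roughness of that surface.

The usual Porod fit, I = Kq⁻⁴exp(−q²t²), misleads here: with di-rhamnolipid, even good fits give unusually low roughness t and an area per volume, S/V, that is high for the domain size. Compare that area with the rough estimate 14φ(1−φ)/d, where φ is oil's share of the oil-plus-water volume and d is the period, twice the domain size. Label t and S/V apparent, and withhold them where a shoulder spans the tail, as happens without salt at pH 8. Base conclusions on the period and correlation length from a Teubner–Strey peak fit.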